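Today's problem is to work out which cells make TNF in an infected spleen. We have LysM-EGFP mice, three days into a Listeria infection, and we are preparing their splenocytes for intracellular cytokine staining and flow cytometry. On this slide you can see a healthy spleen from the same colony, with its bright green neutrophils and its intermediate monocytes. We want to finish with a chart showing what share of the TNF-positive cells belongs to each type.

You may want to borrow the boundary from this slide. But once Listeria is established in the spleen, expect those two peaks to lie almost on top of each other. That boundary would credit TNF to the wrong cells. So add antibodies. Within the CD11b-positive gate, count Ly6G-positive, Ly6C-intermediate producers as neutrophils and Ly6G-negative, Ly6C-high producers as monocytes. The evidence for merging is slim, so overlay their EGFP histograms in healthy and infected mice yourselves. Brightness names a cell only under conditions where independent markers have shown that it can.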